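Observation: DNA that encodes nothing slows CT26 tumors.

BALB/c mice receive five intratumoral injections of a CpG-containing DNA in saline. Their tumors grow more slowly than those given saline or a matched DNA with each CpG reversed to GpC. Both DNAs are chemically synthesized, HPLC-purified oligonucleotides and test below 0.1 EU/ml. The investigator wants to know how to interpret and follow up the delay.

Treat CpG sensing as the leading explanation and proceed to test TLR9 dependence. Plasmid grown in bacteria can carry immunostimulants that escape endotoxin testing, and it warrants Triton X-114 extraction before its sequence is blamed. These oligonucleotides were made chemically, so there was no bacterial lysate to carry over and that cleanup is unnecessary. The inactive GpC control also supports a sequence effect. Compare growth curves for both oligonucleotides at equal doses in wild-type and TLR9-deficient mice of the same background.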